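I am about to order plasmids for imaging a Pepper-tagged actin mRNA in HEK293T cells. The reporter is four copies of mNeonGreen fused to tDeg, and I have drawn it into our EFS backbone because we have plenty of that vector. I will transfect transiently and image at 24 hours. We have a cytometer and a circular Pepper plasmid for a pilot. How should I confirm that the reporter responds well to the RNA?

Change the promoter before you order: make UbC your main construct and miniCMV its comparator. Unbound reporter has to be destroyed as quickly as it appears, and EFS seems to supply it too fast in transiently transfected HEK293T cells. You would probably get two green populations about twofold apart. UbC should give nearly dark controls and roughly tenfold activation. With miniCMV the background is also low, but limited supply holds activation to roughly sixfold.

1. Transfect each version with circular Pepper or with an empty vector, keeping Pepper expression comparable between promoters. Include untransfected cells and read everything at 24 hours.

2. Calculate activation as mean fluorescence with Pepper divided by mean fluorescence without Pepper. Report whether you subtracted autofluorescence, because doing so increases the number.

3. Take the highest ratio that comes with a nearly dark control and a signal you can image.

4. Compare the tagged reporter without Pepper against an untagged copy driven by the same promoter. A functioning degron should remove around nine tenths of the fluorescence, and the proteasome inhibitor MG132 should bring some back.

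5. If a sequence-verified construct still glows alone, compare reporter transcript levels by qRT-PCR and step down in promoter strength. Should you have to keep EFS, less reporter DNA might help, but you would need to test that.

6. If the signal is faint, increase the brightness of each molecule. A twelve-unit split-GFP design under miniCMV can roughly triple the contrast of four tandem proteins.

7. If you later follow a nuclear RNA, add an N-terminal nuclear localization signal, which should leave the switching intact.

The support for this ranking is slim, and overloaded degradation has been inferred without direct measurement. Let your pilot settle the choice, and repeat it if you change the cells, reporter, timing or delivery.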